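Binding is easily underestimated when a target is tested without the neighbours that shape it or add contacts.

Some antibodies that neutralise HIV are poorly removed from plasma by a single envelope subunit, so responses to their site are undercounted. They possibly prefer the complete three-part envelope, although different sugars on the subunit could also explain it.

Likewise, some nanobodies, which are small antibody fragments, stain a cell's receptor only when a drug occupies it. They may need to touch both, and a drug-free screen misses them. Each test lacks part of the real target.

Exercise.

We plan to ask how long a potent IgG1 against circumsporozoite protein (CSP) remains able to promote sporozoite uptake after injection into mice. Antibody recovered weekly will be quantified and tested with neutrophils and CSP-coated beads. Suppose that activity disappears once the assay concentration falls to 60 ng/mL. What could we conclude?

Solution. Here too, a fragment of the target is answering for all of it. Coupled CSP stands where the lone subunit or empty receptor stood, and probably lacks the advantage of dense native packing. We would risk dating the loss of activity too early.

Only bead activity would be known to have ended. Antibodies largely inactive on beads below 100 ng/mL can still drive robust uptake of live sporozoites at 5 ng/mL. Retest the late samples on parasites, diluting fivefold from 60 ng/mL to about 0.02 ng/mL. Fix the volume and parasite count, and call a sample inactive only if uptake matches the no-antibody control.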